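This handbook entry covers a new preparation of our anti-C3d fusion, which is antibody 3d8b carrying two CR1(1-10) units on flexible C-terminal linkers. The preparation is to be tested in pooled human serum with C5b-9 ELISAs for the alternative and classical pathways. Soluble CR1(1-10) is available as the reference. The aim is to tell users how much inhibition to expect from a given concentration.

1. Measure the gain over the monomer separately in each pathway. These fusions are roughly 6 to 12 times as potent per mole in alternative-pathway assays, so counting two domains underestimates them about three- to sixfold. That large gain is absent from the classical pathway, which they still inhibit potently.
2. Prepare both dilution series in moles of intact protein. This keeps the comparison molecule for molecule, despite their different masses.
3. Run fusion and monomer side by side, with identical serum conditions within each ELISA, so that serum differences cannot pass for potency differences.
4. Fit each half-maximal inhibitory concentration (IC50) and calculate gain = monomer IC50 / fusion IC50 for each pathway. Do not fill in two for the classical gain, because attachment site affects activity, especially there.
5. Compare the gains. The range in step 1 is a rough guide and cannot pass or fail a preparation.
6. If the gains differ, first try giving users a separate expectation for each pathway, based on its measured ratio. Record both on the stock sheet.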